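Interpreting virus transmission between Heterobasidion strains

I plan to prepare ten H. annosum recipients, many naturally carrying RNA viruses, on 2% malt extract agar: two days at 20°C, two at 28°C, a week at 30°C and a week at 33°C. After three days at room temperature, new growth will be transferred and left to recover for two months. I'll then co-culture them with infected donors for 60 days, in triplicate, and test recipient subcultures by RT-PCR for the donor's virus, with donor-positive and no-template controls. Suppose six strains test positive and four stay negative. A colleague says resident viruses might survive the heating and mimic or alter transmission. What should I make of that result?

RT-PCR responds to any RNA in the subculture that matches the primers, whatever its origin. The donor-positive and no-template controls show that the assay works and the reagents are clean, but neither shows what a recipient would give without transmission.

Survival of resident viruses is a substantial possibility. Heat curing varies with virus and host strain, and mitochondrial viruses can be particularly persistent. Two months of recovery also lets a suppressed infection rebound, and nothing in the plan verifies a cure. With many of ten strains initially infected, some could well remain so. A survivor would mimic transmission only if it were the same virus or a close enough relative to amplify, so this is unlikely to explain all six positives with specific primers. Altering transmission requires no such similarity, because coinfecting viruses can help or hinder establishment. Even one or two affected strains would change a comparison this small.

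Donor hyphae in the subculture would also give a true viral band without any transfer. Somatic incompatibility usually keeps the colonies distinct, so sampling far from the contact zone makes this a smaller risk, and genotyping the subcultures would settle it.

The likeliest reading is that most or all of the six acquired the donor's virus, but the colleague is right that this cannot be reported as transmission into virus-free recipients. The four negatives could reflect incompatibility, poor viral maintenance or interference by residents, and only testing can distinguish these. Each recipient should be screened after recovery and before pairing, both with the donor-virus primers and for its original viruses, preferably by RNA sequencing because double-stranded RNA gels miss low-level infections. Unpaired recipients should also be carried through the 60 days. A strain that is negative beforehand and when unpaired, but positive afterwards with its own genotype, demonstrates transmission. Any still carrying residents should be cured again or analysed as already infected.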